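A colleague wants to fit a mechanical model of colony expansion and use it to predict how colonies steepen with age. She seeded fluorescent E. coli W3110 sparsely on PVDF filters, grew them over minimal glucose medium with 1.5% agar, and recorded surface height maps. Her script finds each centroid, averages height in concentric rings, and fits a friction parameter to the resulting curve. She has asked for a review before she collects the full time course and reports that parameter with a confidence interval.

Most people would first image more colonies and bootstrap the fit. That narrows the interval without making the averaged curve represent a real colony. Motile E. coli can move on a filter even when the agar beneath it is hard, and they form lopsided colonies that differ from one another. Near an uneven edge, each ring mixes colony with bare membrane. The average acquires an artificially gentle slope, which the fit absorbs into friction.

She should change the strain before collecting more data.

1. Delete fliC, which encodes flagellin, from the marked strain. This is the step that gives reproducible, axially symmetric colonies. Derive any later strains from this parent, keeping adhesin and matrix genes such as flu and fimA. Deleting them is unnecessary and might change the mechanics.
2. Grow cells in LB for five hours, dilute about 1:5,000 into M9 with 0.5% glucose, and shake at 37°C for 16–22 hours. Back-dilute to hold OD600 below 0.6.
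3. Filter onto sterile 0.45 µm PVDF at a dilution that gives isolated single cells under the microscope.
4. Immediately place the filters, cells upward, on 8 mL of M9 glucose with 1.5% agar per 35 mm dish, and incubate at 37°C.
5. At 24 hours, inspect both the old and new strains. Require round outlines and matching profiles along different radii before ring averaging, then overlay independent replicates. Support for the deletion is visual and comes from one K-12 setup, so this check matters.
6. Fit the outer surface at closely matched ages, allowing for growth turning from exponential to linear at around 24–32 hours. Avoid fluorescent volume, because oxygen-dependent markers stay dark in the anoxic interior.

She should report the parameter as describing colonies without flagella. Flagella also serve as a matrix component, so this strain cannot stand in for native architecture that depends on them.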